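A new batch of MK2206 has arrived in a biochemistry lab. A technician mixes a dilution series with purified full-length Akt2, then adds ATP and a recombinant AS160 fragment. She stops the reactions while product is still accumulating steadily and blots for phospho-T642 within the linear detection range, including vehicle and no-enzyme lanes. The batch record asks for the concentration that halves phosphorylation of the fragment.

Band intensity scales with product, and product scales with reaction rate. Hence remaining activity is (drug lane − no-enzyme lane) / (vehicle lane − no-enzyme lane).

Trouble arises when that fraction stands in for Glut4 translocation, which can cease despite considerable T642 phosphorylation. Evidence there is mixed, so cell workers should compare both readouts, dose by translocation and verify rescue with resistant Akt2-W80A.

This tube contains only purified components, and phosphorylation is itself the requested outcome. Fit the fraction against log concentration as usual, and report where it crosses 0.5.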